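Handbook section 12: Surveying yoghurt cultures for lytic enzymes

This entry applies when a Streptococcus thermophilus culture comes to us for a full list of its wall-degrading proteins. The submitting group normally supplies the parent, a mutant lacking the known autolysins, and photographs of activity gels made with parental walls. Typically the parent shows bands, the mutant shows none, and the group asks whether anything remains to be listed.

1. Obtain a poorly cross-linked derivative of the submitted strain, because normal walls can hide weak enzymes, probably by holding together when cut. Unrelated strains may be poorer substrates.
2. Confirm an increased muropeptide monomer-to-oligomer ratio, since a mutation may leave cross-linking unchanged.
3. Autoclave washed exponential-phase cells and acid-strip half, because polymer removal helps some enzymes and silences others.
4. Wash, cast each half separately at 0.2% weight/volume, and rerun the samples.
5. Include identically prepared parental gels, since the benefit is known for only one enterococcal enzyme.
6. Report blanks as "undetected", because some enzymes never refold.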